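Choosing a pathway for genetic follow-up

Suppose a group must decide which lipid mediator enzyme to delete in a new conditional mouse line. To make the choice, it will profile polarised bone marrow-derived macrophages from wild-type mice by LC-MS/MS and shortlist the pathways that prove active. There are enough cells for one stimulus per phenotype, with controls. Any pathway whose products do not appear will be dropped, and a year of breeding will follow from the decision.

A mediator profile reflects the trigger as well as the enzymes present. In these macrophages, ionophore A23187 (2.5 µM, 15 minutes) can act so weakly that working pathways look silent. Build the shortlist instead from cells given 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours at 37 °C, in PBS with 1 mM calcium chloride. This generally elicits substantially more COX and 5-, 12- and 15-LOX products. The advantage is not seen in every laboratory, so confirm induction over uninoculated-broth controls, per unit of protein, before discarding any pathway.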